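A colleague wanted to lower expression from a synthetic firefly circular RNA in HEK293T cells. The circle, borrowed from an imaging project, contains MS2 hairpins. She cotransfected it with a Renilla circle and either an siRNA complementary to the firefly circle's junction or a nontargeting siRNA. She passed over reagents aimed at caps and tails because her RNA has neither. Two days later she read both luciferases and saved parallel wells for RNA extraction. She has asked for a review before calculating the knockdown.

Data like these arise when an siRNA guide loads into Argonaute 2, pairs with its target and directs a cut within the paired region. Cutting opens the circle and exposes it to exonucleases, and luciferase falls as existing protein turns over. No cap or tail is needed for that cut.

Dismissing cap and tail factors would be a mistake if she were choosing a protein to tether to the hairpins. In that setting, catalytic function predicts repression poorly, and CNOT7 and DCP1A are strong candidates even on circles. Her silencing reagent, however, is an siRNA. No coat protein fusion is present, so the hairpins tether no effector. Choosing an internal cleavage mechanism was sound, and she should proceed with the ordinary analysis.

1. Subtract the background of untransfected wells from both luciferase readings, and calculate firefly/Renilla for each well.
2. Divide the mean ratio with the junction siRNA by the mean ratio with the nontargeting siRNA. This is the fraction of output remaining, and one minus that fraction is the knockdown.
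3. Inspect raw Renilla for signs of toxicity or uneven delivery. Confirm that the Renilla circle lacks the targeted junction, since circles made with the same vector can share it.
4. Check the RNA preparation by electrophoresis to confirm that it is mostly circular.
5. Run junction-spanning RT-qPCR on the saved wells, normalizing to a stable reference transcript. Transfected RNA trapped in endosomes escapes the siRNA, so RNA may fall less than protein.
6. Confirm specificity with a second siRNA shifted along the junction or with a centrally mismatched control, and repeat the experiment in independent transfections.

If these checks pass, she can report the result as siRNA knockdown of the circular reporter. If knockdown is weak, the usual remedies are to adjust the dose or guide position. Her design needs no panel of tethered effectors.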